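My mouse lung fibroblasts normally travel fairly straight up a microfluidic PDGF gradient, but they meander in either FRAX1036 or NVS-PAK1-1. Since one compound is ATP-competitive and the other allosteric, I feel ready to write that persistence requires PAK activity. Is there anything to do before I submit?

Yes, try rescuing persistence by inhibiting PI3K. Either compound may turn PAK into an accumulating scaffold that overdrives PI3K, which would explain their agreement.

Evidence is mixed, and some cancer lines show lowered phospho-AKT, so start by assessing phospho-AKT, cortactin rings and spreading yourself.

Then test each compound and vehicle with and without 10 µM LY294002, scoring persistence in the gradient minus persistence without it. LY294002 alone must preserve that response. Restoration despite continued PAK inhibition argues against your sentence. A defect that outlasts verified suppression of the excess signalling favours it.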